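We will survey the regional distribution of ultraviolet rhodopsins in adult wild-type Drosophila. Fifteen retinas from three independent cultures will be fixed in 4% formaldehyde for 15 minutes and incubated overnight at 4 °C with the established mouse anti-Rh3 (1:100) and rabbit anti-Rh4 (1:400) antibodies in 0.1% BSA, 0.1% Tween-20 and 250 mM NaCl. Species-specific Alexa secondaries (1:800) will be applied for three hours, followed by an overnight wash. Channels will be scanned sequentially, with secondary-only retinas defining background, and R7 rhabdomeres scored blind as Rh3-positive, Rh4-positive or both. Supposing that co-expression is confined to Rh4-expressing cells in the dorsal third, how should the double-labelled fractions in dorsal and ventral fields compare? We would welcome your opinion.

Cross-reaction between these related opsins could mimic co-expression, and secondary-only controls would not reveal it. However, an antibody recognising the wrong opsin would double-label that cell type throughout the eye, so the ventral field provides an internal check. Neither cross-reaction nor general stickiness should select the dorsal third, and established antibodies, species-specific secondaries and sequential scanning make appreciable false overlap unlikely.

The double-labelled fraction should therefore be much higher dorsally. Within the dorsal third it could reach roughly 60–70% of R7 cells if nearly all Rh4 cells there also express Rh3. Ventrally it should be essentially zero, with roughly 30% Rh3-only and 70% Rh4-only cells.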